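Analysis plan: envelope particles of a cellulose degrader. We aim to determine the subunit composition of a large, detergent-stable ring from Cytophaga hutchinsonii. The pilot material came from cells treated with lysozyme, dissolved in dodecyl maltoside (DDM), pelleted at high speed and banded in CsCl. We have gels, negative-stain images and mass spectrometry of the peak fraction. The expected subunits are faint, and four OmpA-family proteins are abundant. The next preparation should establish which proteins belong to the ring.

Digest the cell wall after detergent extraction, in the resuspended high-speed pellet. Peptidoglycan is poorly accessible in whole cells, and surviving fragments probably tie OmpA-family proteins into particles that sediment and band with the ring. Their abundance therefore does not make them subunits.

We will lyse cells in buffer containing 1% DDM and nuclease, clarify at 10,000 × g for 25 minutes, and pellet at 140,000 × g for 40 minutes. We will resuspend in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme, and incubate for 15 minutes at 37 °C. Repeating the high-speed spin should leave the freed proteins in the supernatant. Only the new pellet will go into CsCl.

Because this explanation is inferred and its support is limited, half of the harvest will follow the pilot procedure. We will compare the two halves by SDS-PAGE and identify the major bands by mass spectrometry. Where possible, we will confirm that a subunit deletion mutant lacks the rings.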